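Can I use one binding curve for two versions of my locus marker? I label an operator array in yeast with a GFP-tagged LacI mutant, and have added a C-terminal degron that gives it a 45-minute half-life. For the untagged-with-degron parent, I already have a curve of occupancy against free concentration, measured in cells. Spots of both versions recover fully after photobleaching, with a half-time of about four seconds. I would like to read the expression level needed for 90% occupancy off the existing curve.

Yes, use the curve you have.

A degron makes this shortcut fail when protein stays on DNA long enough to be destroyed there. Degradation then adds to dissociation and raises the apparent Kd by a factor of 1 + kdeg/koff, where kdeg and koff are the respective rate constants. Tightly binding LacI can therefore give much dimmer spots at the same free concentration, and the remedy is stable protein from a weak promoter.

Your spots exchange within seconds, though. A four-second half-time puts koff at roughly 0.17 per second or faster, while a 45-minute half-life gives kdeg of about 0.00026 per second. The factor is about 1.002. Almost every molecule leaves the operator long before it would be degraded, so turnover has no practical effect on occupancy.

Read off the free concentration that gives 90% occupancy, and pick the promoter that brings your new strain to that nuclear background under the same imaging settings. Glance at the spots as you would with any new fusion, then carry on with the degron in place.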